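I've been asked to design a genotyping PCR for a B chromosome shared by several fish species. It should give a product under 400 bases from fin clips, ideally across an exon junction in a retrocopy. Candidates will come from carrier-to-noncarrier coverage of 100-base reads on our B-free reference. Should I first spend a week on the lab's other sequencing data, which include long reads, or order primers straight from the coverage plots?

Those plots count only what resembles the reference, and a chromosome shared among species may have had ages to change. A detector tuned to one relative can return nothing for another. Influenza typing has this trouble: primers validated on bird viruses can fail on strongly positive pig swabs, probably through mismatches.

My mismatched material would be the introns. If they have diverged while selection preserved the exons, their reads will drop out, and a complete gene will look intronless. I'd then design primers around a junction that doesn't exist, get no short product, and score carriers as noncarriers.

So I'll take the week, since excess confined to exons isn't proof of retrotransposition. I'll put carrier and noncarrier long reads through a genomic aligner and strike off candidates with elevated coverage across variant-rich introns. I mustn't discard candidates just for lacking long-read excess, because standard settings can miss real retrocopies. Their reads, clipped and unmapped ones included, get a separate splice-aware run in GMAP. I'll order primers only for direct exon joins that recur in several carriers and are absent from noncarriers.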